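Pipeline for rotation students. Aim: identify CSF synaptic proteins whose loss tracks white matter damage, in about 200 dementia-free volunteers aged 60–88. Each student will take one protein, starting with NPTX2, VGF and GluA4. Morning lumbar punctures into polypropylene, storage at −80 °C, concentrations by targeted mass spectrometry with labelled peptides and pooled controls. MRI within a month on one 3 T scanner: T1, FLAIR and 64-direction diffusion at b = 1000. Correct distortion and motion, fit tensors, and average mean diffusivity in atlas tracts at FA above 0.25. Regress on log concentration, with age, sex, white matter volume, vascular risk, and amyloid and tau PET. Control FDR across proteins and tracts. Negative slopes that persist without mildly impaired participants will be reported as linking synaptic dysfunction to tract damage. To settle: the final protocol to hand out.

Before handing this out, let's ask what else could put low protein concentrations and high diffusivity in the same person. Tube adsorption, time of day and assay drift are handled by polypropylene, morning sampling and labelled standards. One scanner and a short interval limit imaging variation, and the covariates cover age, vascular risk and Alzheimer pathology reasonably well.

The harder problem is that concentration depends on the fluid as well as the synapses. People differ in CSF volume, production and clearance, so many brain-derived proteins rise and fall together. Someone with enlarged ventricles may have lower NPTX2, VGF and GluA4 without having lost more synapses. Labelled peptides and pooled controls cannot correct that, because the concentration really is lower.

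Now look at the same person's scan. Enlarged CSF spaces put more fluid into voxels along tract edges and make atlas alignment harder. Free water diffuses roughly four times faster than water in white matter, so a little contamination raises mean diffusivity. An FA threshold of 0.25 removes nearly pure fluid, but mixed voxels beside a coherent tract such as the corpus callosum easily pass. Free-water modelling is poorly constrained with one shell, so it is no dependable rescue.

Together, these effects could generate exactly the negative slopes we want. White matter volume does not capture ventricular size adequately, and excluding impaired participants leaves plenty of people with large ventricles. FDR control cannot remove a shared bias, so every student could find the same artefact and mistake it for corroboration.

I am fairly sure this risk is serious enough to warrant two changes before we distribute the protocol. First, add ventricular volume relative to intracranial volume, taken from the existing T1, to every model. Second, adjust for a prespecified reference of non-synaptic, brain-derived proteins measured in the same assay. Slopes that survive both would support a link between synaptic markers and tract damage, while those that vanish may reflect fluid effects.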